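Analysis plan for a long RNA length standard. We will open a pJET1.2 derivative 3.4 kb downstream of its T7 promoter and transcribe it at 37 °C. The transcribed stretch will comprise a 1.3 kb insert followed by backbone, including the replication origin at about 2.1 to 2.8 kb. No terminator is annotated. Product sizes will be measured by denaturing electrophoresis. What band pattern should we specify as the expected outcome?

Specify two products, and do not accept this preparation as a single-length standard without a gel. We expect the 3.4 kb run-off and a shorter RNA ending inside the origin, between about 2.1 and 2.8 kb. On this kind of template, roughly half of the transcripts are the shorter species. Predicting one band from the lack of an annotated terminator would miss it.

To assign the short band, we will cut separate samples just before the origin, at 3.4 kb, and at a second site beyond the origin. These will be transcribed in parallel, treated with DNase and compared on one denaturing gel. We will suspect the origin if both long templates share a short band that maps within it and the early cut replaces that band with a slightly shorter run-off.

Since the standard must be 3.4 kb, our first response will be to enlarge the insert until the template can end before the origin. Added DNA may bring its own stops, so we will size that RNA too and adopt the construct if it gives only run-off.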